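To follow activity in mouse cerebellar interneurons, researchers deliver the calcium indicator D3cpv by viral vector. Cells near the injection are bright within days but, for unknown reasons, can degenerate within two weeks. The customary three-week wait misses their useful life.

Yeast given mating pheromone with concentrated sorbitol also die unexpectedly often, again without explanation. Dead cells stop making fluorescent reporters and can glow red, so they seem to have switched on only one of two signalling responses.

In both cases, the treatment harms the cells that must supply the answer.

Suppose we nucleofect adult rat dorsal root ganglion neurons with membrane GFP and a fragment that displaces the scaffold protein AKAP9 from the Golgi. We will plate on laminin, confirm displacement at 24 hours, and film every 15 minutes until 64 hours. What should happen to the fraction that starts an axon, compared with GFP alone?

Here a foreign protein is verified early and relied upon much later. Injury can build up in that interval, and a failing cell is easily scored as an inhibited one. Displacement, like the indicator's brightness, shows only that the tool works. An axonless neuron, like a silent yeast cell, may be dead. Expect few axons, but expect the count to overstate the specific block. Discarding dead cells helps less than in yeast, because the survivors may be weak expressers.

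This fragment does reduce viability too much for long films, possibly by accumulating at the Golgi. Keep it for readouts at about 24–36 hours. For the film, nucleofect BFP-marked Cas9 targeting AKAP9 with membrane GFP before plating, using 0.5–1 µg of each and a non-targeting control. In these neurons, knockout lowers AKAP9 by 48 hours and blocks most initiation through 64. Stain parallel dishes at 48 hours, score viable, initially axonless neurons, and check that survival matches controls.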